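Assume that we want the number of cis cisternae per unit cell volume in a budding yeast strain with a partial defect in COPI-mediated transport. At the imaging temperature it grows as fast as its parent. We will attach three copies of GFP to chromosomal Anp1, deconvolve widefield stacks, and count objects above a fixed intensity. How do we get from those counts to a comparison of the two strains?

An object enters the dataset when a cisterna holds enough fluorescent Anp1 to pass the threshold. Ignoring overlaps, it follows that

expected count = true cisterna number × fraction detected.

The ratio of counts between strains therefore equals the ratio of cisternae only if their detected fractions match. Equal growth does not ensure this. In ecm9Δ, which grows normally, Anp1 and Mnn9 are reduced in purified Golgi and hard to tag with 3×mCherry. Those limited observations leave your mutant and tag open, so test each requirement.

First, there must be a strain to count. Tag ANP1 and a tolerant control, such as SEC7, in both strains concurrently. Troubleshoot transformation if the control also fails, and try another marker or tag if only mutant ANP1 fails.

Second, detection must be comparable. Measure total and punctate fluorescence, since dimming or dispersal can shrink the detected fraction.

Third, glycosyltransferases can lose signal together, so corroboration requires a cis marker from another protein class. Its agreement is supportive rather than conclusive. Interpret counts per volume structurally only when all three checks pass.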